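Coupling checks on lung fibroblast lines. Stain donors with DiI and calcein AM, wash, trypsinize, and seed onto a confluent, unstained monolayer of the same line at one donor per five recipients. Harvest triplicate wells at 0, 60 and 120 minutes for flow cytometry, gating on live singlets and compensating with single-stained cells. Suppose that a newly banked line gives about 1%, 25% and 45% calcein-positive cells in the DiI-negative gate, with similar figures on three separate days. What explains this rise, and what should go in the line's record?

Once esterases cleave calcein AM, the charged product is trapped in the cytoplasm but remains small enough to cross gap junctions. DiI stays in donor membranes, so calcein in DiI-negative cells indicates transfer.

Leakage followed by uptake from the medium could in principle mimic this. However, escaped calcein would be enormously diluted and enters intact cells poorly, whereas it would have to label nearly half the recipients within two hours. Residual calcein AM is permeant, but washing and trypsinization should leave very little.

Donors could also be miscounted as recipients through weak DiI staining or doublets. The 1% starting value argues against poor staining, and singlet gating removes most pairs. Moreover, at one donor per five recipients, even misclassifying every donor would give only about 17%.

The rise is best explained by donors attaching, forming gap junctions and passing calcein into the monolayer. The record should describe the line as competent for gap junctional dye transfer, with about 1%, 25% and 45% positive recipients at 0, 60 and 120 minutes, at a 1:5 ratio on three days. Passage and loading conditions should be included. A carbenoxolone control would add pharmacological confirmation, but the entry need not wait for it.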